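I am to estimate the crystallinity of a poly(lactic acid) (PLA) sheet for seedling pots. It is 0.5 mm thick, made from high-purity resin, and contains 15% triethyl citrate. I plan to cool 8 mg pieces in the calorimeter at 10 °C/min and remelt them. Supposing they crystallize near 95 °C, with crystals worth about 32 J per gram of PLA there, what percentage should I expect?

My reflex is to choose the α′ form, since that is below 100 °C, and answer 39%. But I would be applying a threshold from a pure substance to a mixture. Rules carry their original material's properties with them, and predict more of the same. Chemists meet this when removing sulfur from extracts: fine copper powder destroys certain pesticides, yet coarse, rinsed granules largely spare them, probably because they expose less surface.

Neat PLA is my powder. Another plasticizer, polyethylene glycol, lets α form below 100 °C. If citrate does too, my divisor should be 106 J/g instead of 81, and the answer 30%. My reflex would overstate it by nearly a third. For citrate, that is only a suspicion.

So I will expect 30–39% until I know the form. The peak temperature cannot tell me, and neither can an exotherm before melting, which might come from minor α′ grown quietly on reheating. I will collect X-ray patterns after cooling and during reheating, watching for new low-angle shoulders on the α reflections. Then I will give each step's crystals their own form's enthalpy, at the matching temperature.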